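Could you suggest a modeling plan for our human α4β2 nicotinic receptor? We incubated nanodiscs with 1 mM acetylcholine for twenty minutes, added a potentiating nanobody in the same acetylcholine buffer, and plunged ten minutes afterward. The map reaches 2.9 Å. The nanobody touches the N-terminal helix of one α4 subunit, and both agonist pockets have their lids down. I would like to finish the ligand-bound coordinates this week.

You can build this as an ordinary agonist-bound complex, expecting acetylcholine in both pockets. A distant contact like yours becomes a concern when the potentiator meets an empty receptor, because it may close that subunit's lid before agonist gets in. Your receptor spent twenty minutes in saturating acetylcholine before it saw the nanobody, and the concentration never dropped. The pockets had already filled.

1. Fit an agonist-bound receptor model into the map refined without symmetry, and confirm the subunit assignments from side chains and glycans.
2. Build the nanobody and adjust the helix it touches.
3. Fit acetylcholine into the density within each aromatic cage, using suitable geometry restraints.
4. Refine, then check ligand fit, clashes and B factors relative to neighboring residues, as you would for any ligand.
5. Describe lid closure and subunit tilt relative to agonist-bound and antagonist-bound structures.

Put the mixing sequence and incubation times in your methods. Nothing in this preparation calls for another set of grids before you deposit.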